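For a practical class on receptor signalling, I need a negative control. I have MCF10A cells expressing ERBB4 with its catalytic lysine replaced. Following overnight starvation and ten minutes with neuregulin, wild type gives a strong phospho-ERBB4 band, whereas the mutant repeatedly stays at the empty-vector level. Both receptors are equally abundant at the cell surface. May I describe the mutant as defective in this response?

Yes, use it as planned. Days of EGF deprivation are needed when a possibly activating variant looks like wild type after a pulse, because that resemblance can hide activation. Your mutant instead stays at background, and your claim concerns the very response you measured. Equal surface expression excludes missing receptor as the explanation.

Have the students run mutant, wild type and vector with and without the pulse, include a loading control, and compare phospho/total ERBB4 between the two receptors. Label the mutant "defective in acute neuregulin-induced phosphorylation".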